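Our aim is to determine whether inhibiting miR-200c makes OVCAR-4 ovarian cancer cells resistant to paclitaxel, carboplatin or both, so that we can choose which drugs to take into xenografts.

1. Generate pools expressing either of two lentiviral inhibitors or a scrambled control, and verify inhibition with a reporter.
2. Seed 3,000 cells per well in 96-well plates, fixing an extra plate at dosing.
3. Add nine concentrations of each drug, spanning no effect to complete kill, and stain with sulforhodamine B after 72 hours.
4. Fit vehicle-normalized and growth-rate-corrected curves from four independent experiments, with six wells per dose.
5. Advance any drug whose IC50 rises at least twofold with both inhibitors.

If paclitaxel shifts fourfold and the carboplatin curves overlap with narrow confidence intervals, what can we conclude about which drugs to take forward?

A fourfold paclitaxel shift with both inhibitors would clear the stated threshold, and several easy explanations are already covered. Losing miR-200c could slow division and so blunt a mitotic poison, but the dosing-day plate and growth correction will expose that. Two inhibitors in pooled cells make an off-target or clonal accident unlikely. Carboplatin activates slowly and can lose potency in solution, yet a range reaching complete kill shows that active drug got to the cells.

I am less sure what the damaged cells have become by 72 hours. Sulforhodamine B measures attached protein, whether or not its owner will divide again. A cell carrying platinum crosslinks can arrest, enlarge and stay attached for days before either dying or repairing itself. Those two fates could stain alike, although only one regrows a tumour. Narrow confidence intervals would therefore establish equal early biomass while leaving room for different recovery.

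Paclitaxel has the converse risk. A cell that dies in mitosis detaches and is washed away, whereas one that slips out of mitosis remains as a large, often sterile, multinucleated cell. If miR-200c inhibition favours slippage or firmer attachment, the IC50 could rise without more cells surviving in the long run. Complete kill at the top doses argues against a large stranded population, though it says less about the middle of the curve. I doubt this would produce the whole fourfold shift.

Provided the shift survives growth correction, I would conclude with fair confidence that inhibition reduces paclitaxel sensitivity and leaves the three-day carboplatin response unchanged. I would be less sure that it leaves carboplatin survival unchanged, and a xenograft followed for weeks depends on that.

I would plan on taking paclitaxel forward, with one precaution before ordering animals. Treat the same pools with each drug at a few doses around and below its IC50, wash, replate attached and floating cells together, and count colonies after two to three weeks relative to each pool's vehicle control. If the same pattern holds, proceed with paclitaxel alone and drop carboplatin.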